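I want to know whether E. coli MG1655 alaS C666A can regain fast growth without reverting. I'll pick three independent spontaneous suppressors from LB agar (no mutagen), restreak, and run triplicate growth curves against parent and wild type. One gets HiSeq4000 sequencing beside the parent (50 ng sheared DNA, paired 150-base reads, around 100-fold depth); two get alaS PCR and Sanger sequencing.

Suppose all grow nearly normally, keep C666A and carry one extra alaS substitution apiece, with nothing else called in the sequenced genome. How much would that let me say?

Recovery without reversion requires only that a restreaked isolate grows quickly and still carries C666A. The growth curves and sequencing measure both directly, so the remaining uncertainty concerns what caused the recovery.

One possibility is that the extra alaS substitutions are passengers and the real suppressors lie elsewhere. Two isolates are examined only at alaS, and routine short-read calling can miss amplifications or insertion sequence movements in the third. However, unmutagenised E. coli acquires roughly one mutation per thousand genome replications, and alaS occupies less than a thousandth of the genome. Three independent isolates each acquiring an irrelevant substitution in that very gene is therefore extremely unlikely. Mistranslation could raise the mutation rate, but the increase would have to be enormous, which the otherwise clean genome at 100-fold depth argues against.

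Shared ancestry would weaken this argument by turning three events into one. That is not a concern for isolates from separate cultures, and different substitutions would themselves confirm independence.

The results would show that the C666A strain can regain nearly normal growth under the tested conditions without reverting, and would strongly support intragenic second-site suppression as the route in all three isolates. Rebuilding each substitution in the parent would formally demonstrate sufficiency, but is unnecessary to answer the original question. The data would not establish whether proofreading itself is restored, or exclude other routes to suppression.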